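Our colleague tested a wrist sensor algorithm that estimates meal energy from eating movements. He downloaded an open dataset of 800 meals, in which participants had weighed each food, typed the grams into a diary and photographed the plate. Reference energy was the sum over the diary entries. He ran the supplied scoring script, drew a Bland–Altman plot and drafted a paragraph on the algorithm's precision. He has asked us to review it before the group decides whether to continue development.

Audit the diary values, then report performance against both the released and the corrected references. The draft assumes that every discrepancy belongs to the sensor. However, someone who types 2500 for 25.00 g of butter adds roughly 18,000 kcal to a meal while moving their wrist as usual. Among 800 meals, that slip would add about 22 kcal to mean absolute error (MAE) and raise a residual standard deviation of 150 kcal to about 650. The agreement limits would more than quadruple.

As he has already seen the residuals, someone who has not should carry out the first three steps.

1. Tabulate quartiles, standard deviation, minimum and maximum of meal mass and energy in each split. Search for amounts nobody could eat. A long upper tail is normal in itself.
2. Compare every food's weight with its customary portions, and confirm that the entries add up to the meal totals. Include meals of ordinary total mass, which can still contain a corrupt entry.
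3. Open the photograph for each flagged meal. Revise a weight only when independent evidence, such as an unmistakable decimal error, supports the new value, and then recompute mass and energy. Real feasts remain. Records beyond repair are excluded from the corrected version only. Keep a log of all changes.
4. Score the unchanged sensor estimates twice. With d as estimate minus reference, MAE is mean(|d|), percentage error is 100 × MAE / mean(reference), and the limits are mean(d) ± 1.96 × SD(d). Each version needs its own reference mean.
5. Present the two side by side, stating how many meals were revised or excluded. The released labels connect his work to earlier publications, while the corrected labels should guide our decision.

Finally, he should redraw the plots and see whether isolated points still govern the limits. Those deserve inspection for unrecorded foods, but they may be real sensor failures, and their size gives no grounds for removing them.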